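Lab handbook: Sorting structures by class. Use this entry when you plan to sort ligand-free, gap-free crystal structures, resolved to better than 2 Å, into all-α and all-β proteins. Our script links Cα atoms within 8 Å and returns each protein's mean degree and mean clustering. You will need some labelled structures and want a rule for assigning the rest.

1. Sweep the cutoff through 5.0, 5.25, 5.5, 5.75, 6.0, 7.0 and 8.5 Å. The customary 7.0–8.5 Å makes the classes overlap, although the same averages separate them near 5.5 Å.
2. Fit a logistic regression on both averages at each cutoff and score held-out families. Small steps matter because separation collapses by 5.0 Å.
3. If accuracy stays high around the best cutoff, adopt it and record the window. If that window is too narrow, test networks linking only chemically interacting residues, which separate the classes over a wider range.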